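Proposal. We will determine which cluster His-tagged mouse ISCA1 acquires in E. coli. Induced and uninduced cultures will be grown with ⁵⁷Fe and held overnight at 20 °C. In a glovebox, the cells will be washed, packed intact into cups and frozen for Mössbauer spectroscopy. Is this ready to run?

Review. I paused over the use of a customary safeguard, since handling meant to preserve a cofactor can sometimes lose the protein. This construct, unlike ISCA2, can precipitate during anaerobic purification while staying soluble and loaded in air. That behaviour is unexplained, and other laboratories' results with iron–sulfur proteins in air are mixed, so anyone isolating it should check both atmospheres, comparing spectra before yields.

However, a loss during purification requires a purification, and here the protein never leaves the cells. Poor soluble expression can still weaken the cluster signal and call for repeat cultures, but that arises during growth, before the cells reach the glovebox.

Go ahead as written. Handle both cultures identically, keep the cups frozen, and use the uninduced spectrum to identify the signal added by ISCA1 expression.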